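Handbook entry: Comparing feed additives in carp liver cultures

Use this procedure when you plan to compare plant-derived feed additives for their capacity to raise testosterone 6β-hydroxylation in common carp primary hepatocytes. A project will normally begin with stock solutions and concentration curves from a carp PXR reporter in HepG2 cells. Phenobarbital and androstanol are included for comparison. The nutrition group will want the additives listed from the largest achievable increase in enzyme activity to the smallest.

Base the list on maximal activity measured in carp hepatocytes. A fish receptor reporter in human cells can find the right concentration range and still misorder the size of the responses. This occurs with zebrafish, which justifies the precaution even though the pattern has not been established in carp.

1. Culture all treatments from a shared cell isolation, under the laboratory's normal carp conditions. Otherwise, differences between fish could look like differences between additives.
2. Keep additives with modest reporter peaks in the experiment. Discarding them now could remove the strongest inducer of enzyme activity.
3. Make broad dilution series, using the reporter midpoints as starting estimates and extending well to either side. Maxima can be compared only when the curves approach their tops.
4. Run phenobarbital as far as about 3 mM and androstanol as far as about 200 μM. A blanket limit of 100 μM can make an effective inducer with low potency appear inactive.
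5. Treat for 48 hours, with matched vehicle wells and viability measurements. A curve that flattens as cells die does not show the compound's full capacity to induce.
6. Where cell numbers allow, give half the wells of both comparison compounds fresh dosing medium during exposure. This shows whether replenishment changes their ranking.
7. Assay 6β-hydroxylation, fit each curve and sort by the maxima. Repeat the ranking for any other substrate requested, because the order can change with the reaction.
8. Review the comparison pair. If their order opposes the reporter's and fresh medium removes the gap, replenish in future runs. If the reversal survives, rely on the hepatocyte values and measure remaining parent compound before proposing metabolism as the cause. If the assays agree, provisionally accept the reporter order for that pair.
9. Send the nutrition group the hepatocyte ranking, with the concentration needed to reach each maximum.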